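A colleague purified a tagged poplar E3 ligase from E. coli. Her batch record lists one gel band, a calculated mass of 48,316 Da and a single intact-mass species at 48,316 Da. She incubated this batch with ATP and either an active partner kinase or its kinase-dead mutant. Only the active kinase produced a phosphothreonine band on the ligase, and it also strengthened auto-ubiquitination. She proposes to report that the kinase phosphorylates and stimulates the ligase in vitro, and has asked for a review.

Her design is sound, and she can proceed with the direct comparison. Protein made in E. coli can sometimes carry Ser/Thr phosphate from the host, which may occupy target sites and raise starting activity. When a preparation's state is unknown, that possibility calls for comparing it as purified, after phosphatase and after rephosphorylation.

Here the batch record answers the question. Each phosphate would add about 80 Da, and the only species observed matches the calculated mass. Her starting material is already the unmodified baseline, so a phosphatase step would just add handling.

She should finish with the ordinary checks. These are to divide the phosphothreonine signal by the tag signal, confirm equal ligase in the activity reactions, and verify that the stronger ladder does not come from ubiquitination of the kinase. With those in place and the result repeated, her proposed wording is justified. Saying that a particular site is required would take mapping and mutants, and regulation in the tree remains a separate experiment.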